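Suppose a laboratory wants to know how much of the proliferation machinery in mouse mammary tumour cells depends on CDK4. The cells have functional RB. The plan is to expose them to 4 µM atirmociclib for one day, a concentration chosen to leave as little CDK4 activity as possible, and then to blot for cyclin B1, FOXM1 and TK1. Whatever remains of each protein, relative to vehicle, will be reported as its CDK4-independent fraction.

This calculation assumes that a high dose suppresses each protein as far as it will go. In RB-proficient prostate cancer cells, however, several E2F-regulated proteins fall at lower atirmociclib doses and partly return at 4 µM. Mouse mammary cells may behave likewise, in which case the CDK4-independent fraction would be overstated.

Establish the working dose first. Treat triplicate cultures for 24 hours with vehicle and with 0.1, 0.3, 1 and 4 µM drug. Divide each sample, staining one portion for DNA content and blotting the other for phospho-RB and the three proteins. Include an RB-deficient line and a more selective inhibitor, such as AU2-94, and measure growth at the same doses.

Plot each protein without requiring a steady decline. Read the blots and DNA profiles together, since proteins can recover without obvious G2/M accumulation.

Retain 4 µM if the markers remain low, G2/M does not rise and the RB-deficient cells grow normally. Otherwise, use a lower dose that suppresses the markers and arrests cells in G1, and report the remaining protein simply as the residual at that dose.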